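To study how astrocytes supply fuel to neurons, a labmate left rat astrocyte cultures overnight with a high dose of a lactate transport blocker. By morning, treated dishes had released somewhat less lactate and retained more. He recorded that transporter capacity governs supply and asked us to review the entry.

Mild cellular acidification, whether from blocker or ageing medium, could explain this. He should monitor intracellular pH and plot late output slopes against measured permeability. After lactate loading and fast washout, permeability equals the initial pH rise rate times intrinsic buffering capacity, over [H⁺]in[lactate]in. Proportional losses without acidification would support him, while unchanged output would indicate compensation by accumulated lactate.

Astrocytes need their own test because results vary between laboratories. Pancreatic cancer cells can compensate, osteosarcoma and breast cancer cells may stay suppressed, and lactate itself restrains glycolysis in mouse T cells.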